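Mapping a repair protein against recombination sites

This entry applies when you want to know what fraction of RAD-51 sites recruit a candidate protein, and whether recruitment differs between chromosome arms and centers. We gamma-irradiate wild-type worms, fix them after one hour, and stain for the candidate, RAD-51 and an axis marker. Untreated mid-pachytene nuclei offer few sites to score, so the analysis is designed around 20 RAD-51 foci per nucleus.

Plan on about 21 Gy, and settle the final dose from counted foci before collecting any colocalization data.

1. Estimate the dose as (target foci − 5) / 0.7, staying near 10 to 30 Gy. Those limits give about 12 and 25 total foci. The familiar 2 to 2.3 breaks per nucleus per Gy is about three times the actual gain in foci. Using it would suggest 10 Gy or less and supply only about 60% of the sites you planned to score.

2. Test 0, 10, 20, 30 and 45 Gy. The formula reflects one laboratory's conditions, and agreement elsewhere is uneven. The top dose protects you against a weaker response.

3. Treat worms 22 to 24 hours past L4 and fix one hour later, because counts depend on timing. Cover at least six gonads per dose across two biological replicates to capture variation.

4. Score mid-pachytene only. Premeiotic and late pachytene nuclei would lower the mean. Reject heavily stained apoptotic nuclei, which would raise it.

5. Count through deconvolved stacks taken every 0.2 micrometers. Divide the length of any track by the average single-focus diameter so that fused foci are not undercounted.

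6. Interpolate to 20 foci and repeat that dose on independent animals to confirm it. Do not discard an antibody just because counts fall below predicted breaks, as that is expected.

7. Trace the axes and split each into thirds. About 80% of foci should fall in the outer thirds, where uniform placement would give 67%. Keep to 30 Gy or less, because 60 Gy or more erases this bias and would distort the comparison of arms with centers.

8. Express recruitment per RAD-51 focus, since the relation between foci and breaks is unresolved.

9. Recalibrate for tagged candidates, repair or chromatin mutants, and changes in recovery time or imaging. Each can alter the count at a given dose.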